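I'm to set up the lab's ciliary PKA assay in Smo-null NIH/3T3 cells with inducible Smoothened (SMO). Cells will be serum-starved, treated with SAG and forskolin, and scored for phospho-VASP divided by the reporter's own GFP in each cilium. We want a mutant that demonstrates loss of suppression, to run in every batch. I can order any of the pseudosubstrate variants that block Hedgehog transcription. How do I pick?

Uneven reporter expression would be the obvious worry, but dividing by GFP deals with it.

What bothers me is that the shortlist was drawn up with a different test from the one this control must fail. Loss of a downstream response doesn't say how an upstream measurement will behave, so the candidates aren't necessarily interchangeable. If I order one that still lowers phospho-VASP, my supposedly high control will sit near wild type in every batch, and I'll blame a perfectly good antibody or forskolin stock.

W622A/R632A/R633A can do precisely this, suppressing the reporter while leaving Gli1 uninduced, for reasons still unknown. I couldn't have deduced that from the motif. The variant that does weaken suppression is A635S, whose new serine probably lets PKA phosphorylate it and let go.

I'll order A635S, but the evidence is slim and other labs' experience is mixed, so it has to qualify here. I'll run it against null and wild-type cells, check that its ciliary SMO matches wild type, and measure Gli1 mRNA separately. I'll adopt it if its biological replicate means sit consistently above wild type, without requiring them to reach null.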